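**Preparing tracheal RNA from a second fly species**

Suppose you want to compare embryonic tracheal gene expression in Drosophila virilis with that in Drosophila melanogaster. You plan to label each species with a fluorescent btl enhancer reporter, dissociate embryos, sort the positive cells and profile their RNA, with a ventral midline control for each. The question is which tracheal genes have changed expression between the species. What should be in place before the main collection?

**Problem to rule out:** In melanogaster, a btl-enh-RFP-moe sort of pooled stage 11–16 embryos is a mixture. It gives roughly twice the whole-embryo level of trachealess and retains many transcripts from neither trachea nor midline. This is known for one sorting protocol read on microarrays of amplified RNA. Whether virilis behaves alike has to be measured.

**Why it matters:** Midline controls leave the other tissues unaccounted for. If their share differs between species, you could mistake sample composition for evolutionary change.

**Possible sources:** The melanogaster reporter also shows in amnioserosa, lateral ectoderm and endoderm, so those cells may be collected. Carryover of unlabelled or autofluorescent cells could produce much the same profile.

**Procedure:**

1. For each species, prepare qPCR assays specific to trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm. Verify that the virilis markers label the expected tissues.
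2. Replace any marker that is hard to detect in unsorted cells, because it cannot demonstrate depletion.
3. Draw each fluorescence gate using reporter-free cells of the same species.
4. Perform a small sort in replicate, and measure all markers in sorted and unsorted portions.
5. Look for a large increase in tracheal markers together with near absence of all others except midline. If you see both, retain the label and gate and control for midline signal.
6. Treat any other pattern as a mixture. These assays do not distinguish labelled contaminants from carryover.
7. For a mixed sample, try a label with better tracheal specificity, although its effect on purity is uncertain. Also make the gate more stringent and remove clumps, since a new label alone may not stop carryover.
8. Rerun the small sort after each adjustment.

**Decision:** Start the comparative profiling only when both species have a label and gate that satisfy step 5.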